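A hasty reader of counts from the first nCounter human microRNA panel could conclude that induced neurons lack miR-124. It can actually be their dominant microRNA. The panel misses it for unknown reasons, while quantitative PCR finds it.

Likewise, the 10x Flex single-cell assay adds up signals from several probes per gene. Some contribute almost nothing, possibly because they bind poorly, so genes with fewer working probes look less active than they are.

Both report what is recognised, which may be less than what is present.

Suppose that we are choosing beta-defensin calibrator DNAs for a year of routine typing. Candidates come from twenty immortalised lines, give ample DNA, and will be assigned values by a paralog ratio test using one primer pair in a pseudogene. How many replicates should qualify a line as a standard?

These values all depend on one recognition event, and repetition reproduces its omissions. The primers correspond to the probes, and a copy with a primer-site variant to the overlooked RNA. Such variants, especially likely in pseudogenes, can remove one whole copy from the count. A four-copy line labelled three would then, as sole calibrator of an unaffected assay, shrink every estimate by a quarter.

No number of replicates is sufficient. Label that line “3 detected, 4 not excluded”, however tight its readings. Test every candidate with about three ratio tests having non-overlapping primer sites and different references, and adopt only lines on which they agree.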